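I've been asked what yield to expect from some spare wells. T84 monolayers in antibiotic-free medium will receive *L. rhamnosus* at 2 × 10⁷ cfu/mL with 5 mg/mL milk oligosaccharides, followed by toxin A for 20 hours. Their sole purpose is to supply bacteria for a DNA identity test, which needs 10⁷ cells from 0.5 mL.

Antibiotics would be the obvious threat to the harvest, but this medium has none.

A heavy starting dose of a growing organism does make me pause. Given a whole night, cultures with and without a growth supplement can finish equally dense. That is probably one reason why this pair's barrier protection, best near 10⁵ cfu/mL, vanishes above 10⁷. For a protection experiment I'd titrate tenfold under toxin, trusting neither pH nor unchallenged resistance.

These monolayers may well go unprotected. But I'm only collecting bacteria, and their identity doesn't depend on how the barrier fares.

With oligosaccharides I expect 10⁸–10⁹ cfu/mL, so half a millilitre should hold at least five times what the test needs. I'll keep the planned inoculum, collect the fluid at 20 hours, pellet the bacteria and extract as usual.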